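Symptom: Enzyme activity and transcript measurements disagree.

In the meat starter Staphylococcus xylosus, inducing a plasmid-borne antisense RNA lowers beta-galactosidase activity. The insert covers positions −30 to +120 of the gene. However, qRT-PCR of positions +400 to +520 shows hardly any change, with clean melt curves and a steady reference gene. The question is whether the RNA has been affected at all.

The amplicon begins 280 bases beyond the antisense's reach. RNA that far along may survive even when the paired stretch is destroyed. Make your main assay bridge position +120, with the forward primer around +25 and the reverse around +190. Do not put both within the insert, or antisense and plasmid will add signal. Calculate induced relative to uninduced expression for each amplicon on its own. This behavior is not well established and is not seen everywhere, so test whether the bridging signal really drops while the distant one holds.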